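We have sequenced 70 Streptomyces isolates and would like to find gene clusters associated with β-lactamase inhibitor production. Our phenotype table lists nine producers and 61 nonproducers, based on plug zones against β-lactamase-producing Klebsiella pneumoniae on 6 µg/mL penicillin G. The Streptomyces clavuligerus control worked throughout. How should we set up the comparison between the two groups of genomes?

Zones form when enough penicillin escapes the enzyme. At 6 µg/mL, partial inhibition may leave the lawn protected, so your nonproducers could include weak producers despite the strong control. That would blur any genetic association.

First retest on matched plates at 0, 6 and 60 µg/mL. Sixty is only a working choice, so check that lawns stay confluent. Count penicillin-dependent zones as candidates, including those seen only at 60, and confirm them with nitrocefin. Leave isolates that clear penicillin-free plates unresolved. Then compare confirmed producers against the "not detected" group.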